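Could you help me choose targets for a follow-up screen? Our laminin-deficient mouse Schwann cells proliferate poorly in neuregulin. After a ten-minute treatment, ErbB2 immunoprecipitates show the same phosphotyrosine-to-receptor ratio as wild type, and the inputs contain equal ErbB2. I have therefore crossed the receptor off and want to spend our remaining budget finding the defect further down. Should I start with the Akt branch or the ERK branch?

Keep ErbB2 in play until you know how much is exposed. Losing laminin could change its surface abundance and its activation in opposite directions, leaving your ratio flat.

1. Repeat the stimulation, reserving untreated sister dishes for impermeant biotin labeling and streptavidin capture.
2. Quantify captured ErbB2 and its ligand-binding partner ErbB3 against transferrin receptor.
3. Scale each replicate to wild type. With totals equal, divide induced phospho/total by surface ErbB2, and present both measurements with their quotient.

If surface levels shift, include trafficking and receptor regulation among your targets. If they match, proceed downstream, checking both branches.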